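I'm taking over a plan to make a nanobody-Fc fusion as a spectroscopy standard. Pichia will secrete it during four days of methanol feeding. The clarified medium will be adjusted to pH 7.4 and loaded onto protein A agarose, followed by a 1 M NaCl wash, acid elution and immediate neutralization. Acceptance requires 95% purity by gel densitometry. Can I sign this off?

The plan trusts a very selective resin, and verifies it by comparing protein bands. But selectivity only rejects things that travel separately from the target. Something lodged on the target's own surface is captured too, and if it makes no band, it never enters the percentage.

Pichia's yellow pigment does this to nanobodies on nickel resin, persisting through imidazole and molar salt, probably by combining hydrophobic contacts with charge and hydrogen bonds. Since it sits on the protein, I see no reason to assume protein A will leave it behind. We could distribute a standard with excess absorbance around 400 nm, and users would attribute that to the fusion.

So I want a pilot first. On Ni-NTA, the remedy is 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then 30 without it. The color goes and the nanobody stays, whereas Triton X-100 changes nothing. Neither this resin nor this fusion has been tested, and detergent might loosen the Fc from protein A. I'll run two small columns, giving one those washes in 20 mM Tris, 150 mM NaCl, pH 8.0, and put its LDAO wash on a gel. If the control carries pigment, I'll write LDAO into the plan once the treated eluate shows good recovery, normal antigen binding and no detectable absorbance across 350–500 nm.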